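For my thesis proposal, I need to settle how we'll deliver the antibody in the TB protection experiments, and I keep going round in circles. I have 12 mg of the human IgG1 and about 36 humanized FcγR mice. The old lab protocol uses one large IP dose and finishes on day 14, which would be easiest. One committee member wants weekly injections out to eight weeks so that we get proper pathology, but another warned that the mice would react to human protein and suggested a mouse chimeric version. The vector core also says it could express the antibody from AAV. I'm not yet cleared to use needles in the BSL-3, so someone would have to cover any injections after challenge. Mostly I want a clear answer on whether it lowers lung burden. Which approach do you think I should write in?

Write in two IP doses, one day before and ten days after challenge, with lung CFU on day 21 as the primary endpoint. Lung burdens in humanized FcγR mice can lag behind wild type at day 14, which may leave less room to see protection. Three weeks should still precede the anti-human response, which takes roughly a month. You can give the first dose outside the BSL-3, so only one injection per experiment needs cover.

I'd use 0.5 mg per mouse, split into two 0.25 mg doses, in two independent experiments, each with eight treated mice, eight given an irrelevant human IgG1, and two for day-one deposition counts. That uses all 36 mice and 8 mg of antibody, leaving 4 mg for losses and assays. If nobody can cover day 10, give it all before challenge and accept lower late exposure. If the old protocol depends on 1 mg doses, you'll need more antibody or fewer treated animals. Assuming an SD of 0.3 log, 16 per group gives about 80% power to detect a 0.3 log reduction, analyzed with experiment as a block.

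Check both antibodies for endotoxin and aggregates, randomize within cages and count plates blind. Save terminal serum for anti-human titers and a human IgG ELISA, because human IgG can clear quickly in these mice and you'll want to distinguish an inactive antibody from poor exposure. Arrange cover now if that bleed or the necropsy requires sharps clearance.

Weekly dosing is better for studying durability and pathology, but eight 0.5 mg doses for 16 mice would take 64 mg, require someone else's hands and risk anti-drug antibodies. A mouse chimera suits a long study in wild-type mice, but no longer tests the human Fc and receptor pairing you chose these animals for. AAV is useful for sustained exposure without repeat injections, although it needs its own expression pilot and can still provoke anti-drug antibodies.

For the committee, make the eight-week study a conditional second aim, ideally in mice tolerant to human IgG1. State that day 21 tests early bacterial control, so a negative result would leave a later benefit open. The best harvest day is uncertain, so check that control counts in your first run sit well above the detection limit.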